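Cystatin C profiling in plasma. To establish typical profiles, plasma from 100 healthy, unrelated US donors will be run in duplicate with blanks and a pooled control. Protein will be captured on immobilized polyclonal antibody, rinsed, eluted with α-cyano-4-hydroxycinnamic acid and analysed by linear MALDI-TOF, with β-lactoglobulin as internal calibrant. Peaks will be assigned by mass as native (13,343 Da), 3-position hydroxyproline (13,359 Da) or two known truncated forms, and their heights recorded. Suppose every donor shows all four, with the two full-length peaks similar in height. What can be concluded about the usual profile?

One alternative for the 13,359 Da peak is the Leu68Gln variant, which adds 15 Da and would be indistinguishable from hydroxylation in your linear spectra. A heterozygote could in principle give a doublet. However, this is a very rare cause of hereditary amyloid angiopathy, associated mainly with Icelandic families. To explain your result, essentially all 100 healthy, unrelated donors would have to carry it, so you can dismiss it.

Following the protein from the vein to the target, it sits in plasma with peptidases, is captured and rinsed, and then dries in acidic matrix exposed to air. Its methionines could pick up oxygen, also adding 16 Da. Yet ordinary brief handling usually produces minor satellites, and converting about half the molecules in every donor should also produce a noticeable +32 Da peak. Partial hydroxylation of proline 3 is an established feature of cystatin C and fits much better. Your spectra offer a check, since any truncated form lacking proline 3 should have little +16 Da companion.

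The exposed N-terminus could also be trimmed while the plasma waits. That could alter the heights of the truncated peaks, but these are known forms, and promptly separated, frozen plasma gives little reason to suspect that they are wholly artefacts. Comparing fresh and deliberately delayed aliquots would matter only if you wanted their exact circulating proportions.

You can conclude that the usual plasma profile in healthy US donors, as measured by this assay, comprises native and hydroxylated full-length cystatin C plus the two truncated forms. The full-length forms should be captured and ionized very similarly, so their similar heights indicate roughly equal amounts. Finding all four in 100 of 100 donors puts the prevalence of this pattern above roughly 97% at 95% confidence, making it a sound baseline for recognizing unusual profiles.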